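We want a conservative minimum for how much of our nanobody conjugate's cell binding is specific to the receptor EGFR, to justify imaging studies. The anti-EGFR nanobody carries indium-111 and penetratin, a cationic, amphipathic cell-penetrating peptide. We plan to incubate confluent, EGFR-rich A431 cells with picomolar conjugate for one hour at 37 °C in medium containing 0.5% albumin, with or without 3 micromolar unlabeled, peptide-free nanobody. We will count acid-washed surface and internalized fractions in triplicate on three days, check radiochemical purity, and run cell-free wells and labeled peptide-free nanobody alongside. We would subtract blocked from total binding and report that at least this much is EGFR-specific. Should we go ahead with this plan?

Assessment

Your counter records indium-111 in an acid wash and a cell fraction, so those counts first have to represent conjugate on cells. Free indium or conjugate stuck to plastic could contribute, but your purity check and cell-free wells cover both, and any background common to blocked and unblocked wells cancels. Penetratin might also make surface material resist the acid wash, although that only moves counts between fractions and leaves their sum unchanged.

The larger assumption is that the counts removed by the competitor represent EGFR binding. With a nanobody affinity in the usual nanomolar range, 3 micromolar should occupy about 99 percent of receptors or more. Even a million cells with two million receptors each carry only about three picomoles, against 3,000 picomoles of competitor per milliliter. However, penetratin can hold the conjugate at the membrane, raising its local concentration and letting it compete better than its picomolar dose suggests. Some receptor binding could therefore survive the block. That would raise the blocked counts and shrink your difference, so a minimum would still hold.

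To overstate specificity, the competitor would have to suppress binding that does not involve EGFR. Would anything in your plan show that happening? Every cell you use is rich in EGFR, so all displaced counts look alike. Empty wells report only on plastic, and the labeled plain nanobody lacks the peptide responsible for most of the background. Your minimum thus rests on an untested assumption.

On chemical grounds that assumption looks reasonable, and only measured results with such conjugates suggest otherwise. Part of their binding to nominally receptor-negative cells can disappear when peptide-free nanobody is added. Support for this is sparse, and the cause is unsettled, with weak surface contacts by the nanobody and traces of receptor both possible. Your subtraction could nonetheless credit EGFR with binding that it does not cause.

I would expand the experiment before going ahead. Run an EGFR-negative line, preferably a matched knockout, both blocked and unblocked under identical conditions, and deduct any decrease there from the decrease on A431. If there is none, your original calculation stands. I cannot predict the size of the correction, so present a corrected value as approximate.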